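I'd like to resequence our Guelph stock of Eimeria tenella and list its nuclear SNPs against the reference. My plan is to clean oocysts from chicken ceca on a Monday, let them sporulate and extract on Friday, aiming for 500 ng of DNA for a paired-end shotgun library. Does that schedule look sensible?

Before extracting, keep the cleaned oocysts agitating in 2% w/v potassium dichromate at 21 °C for about five weeks. A Friday extract could meet your 500 ng target yet give few parasite reads, leaving you around a tenth of the nuclear depth that waiting would provide. Foreign DNA may decay during storage, or older oocysts may crack more readily. Whether extra cleaning or harder lysis could do the same job remains open. Reschedule for week five, wash away the dichromate before bead-beating, and order ample reads, as most may still go unmapped.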